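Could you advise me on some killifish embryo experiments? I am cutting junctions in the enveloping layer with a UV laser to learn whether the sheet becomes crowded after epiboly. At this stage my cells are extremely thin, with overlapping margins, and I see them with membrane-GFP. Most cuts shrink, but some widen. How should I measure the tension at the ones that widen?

First establish whether those shots struck nuclei, which can lie under junctions in such thin cells. In fly amnioserosa, nuclear hits are associated with widening that mimics tension. That may not carry over to fish, so test it. Add a red histone label, because membrane-GFP cannot show nuclear damage directly. Collect stacks before and after firing, deliberately cut both over and clear of nuclei, and score damage blind to the response. Pursue tension only if widening persists when all nuclei, including the neighbours', are spared. Until then, call it unexplained.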